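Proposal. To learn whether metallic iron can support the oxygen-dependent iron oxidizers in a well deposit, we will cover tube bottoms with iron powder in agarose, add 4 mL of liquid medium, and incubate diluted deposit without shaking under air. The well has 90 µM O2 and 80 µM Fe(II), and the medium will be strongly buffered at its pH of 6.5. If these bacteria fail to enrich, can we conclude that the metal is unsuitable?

Review. Corrosion can raise pH, but your buffering should contain that.

More troubling is that anything that falls will land on an oxygen consumer. Aerobes weighed down by their own products can thus suffocate in a vessel with plenty of air. This probably explains weak enrichment over flat FeS, where oxygen nearly vanishes. Corroding iron also consumes oxygen, so I suspect that oxide-laden cells would fare similarly, and you might reject a usable substrate.

Borrow the arrangement used for FeS: a plain 0.5% agarose base, with a 0.5–0.8 mL plug set at 45° to one side and a bare shelf beside it. Match the liquid's major ions to the well water, and begin with air above. Since metal may behave differently, measure O2 and Fe(II) on both plug and shelf in sterile tubes over two weeks. Adjust plug size or liquid depth toward well values at the shelf before giving weight to a negative result.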